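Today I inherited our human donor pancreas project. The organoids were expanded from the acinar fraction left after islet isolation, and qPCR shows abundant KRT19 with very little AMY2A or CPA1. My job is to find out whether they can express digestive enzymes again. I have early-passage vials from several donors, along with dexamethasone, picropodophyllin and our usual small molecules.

The conventional plan would leave the differentiation drugs in until harvest, but that risks suppressing the genes I want. In mouse acinar-derived organoids, these two compounds initiate redifferentiation and then impede it after day 4. Human cells are untested, so I will treat early exposure followed by withdrawal as a hypothesis.

First, I will make Advanced DMEM/F12 without EGF, adding B-27, HEPES, GlutaMAX, 1 mM N-acetylcysteine and 1 mM nicotinamide. It also needs 4 µM CHIR-99021, 5 µM DAPT, 0.25 µM CP-673451, and JNK-IN-8, IDE1, DMH1 and tofacitinib at 2 µM apiece.

Second comes the decision that matters most. The main arm gets 10 µM dexamethasone and 0.2 µM picropodophyllin together at the day 0 and day 2 feeds only. Days 4 and 6 are complete changes into base, since a half change would leave drug behind. Harvest is on day 8.

Third, each donor needs a base-only arm and a continuous arm. I will also pulse two further sets and return one drug to each during days 4–8, to learn whether either interferes late in human cells.

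Fourth, I will collect RNA on days 0, 4 and 8. FKBP5, TSC22D3 and SGK1 on day 4 will tell me whether the steroid acted. I will pick the schedule by AMY2A and CPA1, because KRT19 and MKI67 can decline without good maturation.

Fifth, I will subtract reference Ct from target Ct to get ΔCt, then calculate 2^(ΔCt of add-back − ΔCt of pulse). Values consistently above one across donors would mean that removing that drug helps.

Finally, I will check for grape-like clusters and ceruletide-stimulated amylase release. Even mouse cultures recover only partly, and four days is not an established optimum, so any promising response deserves a follow-up with other pulse lengths.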